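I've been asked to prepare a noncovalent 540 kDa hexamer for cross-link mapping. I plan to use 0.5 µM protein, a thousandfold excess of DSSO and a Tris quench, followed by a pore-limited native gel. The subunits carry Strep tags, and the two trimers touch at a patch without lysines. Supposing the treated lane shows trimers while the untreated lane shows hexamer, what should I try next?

My test would itself put the sample through hours of separation. Procedures like that can take away more than intended, and a tougher control won't necessarily warn me. When protease is used to shave bacteria, it can enter leaky cells and destroy internal protein while an anchored control survives, possibly by being less accessible. Protein that was inside then seems not to have been there.

My untreated hexamer could be just as falsely reassuring. DSSO can't bridge that patch, and modifying nearby lysines might weaken it enough to fail during electrophoresis. That mechanism is unproven, but I could overestimate dissociation and bin good material.

So I'll keep the batch and try size-exclusion chromatography, running treated and untreated samples at similar concentrations in physiological buffer. The resin must distinguish hexamer from half and twice its mass. If the peaks coincide, I'll digest the treated one, even if it splits on another gel. Otherwise I'll save whatever hexamer is well resolved. I won't add DSSO to chase trimer-to-trimer links across a contact with no suitable residues.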